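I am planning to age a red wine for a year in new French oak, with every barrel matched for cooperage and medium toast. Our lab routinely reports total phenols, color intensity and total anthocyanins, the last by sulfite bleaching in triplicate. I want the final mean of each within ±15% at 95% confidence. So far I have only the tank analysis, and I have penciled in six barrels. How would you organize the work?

Give each measurement its own between-barrel coefficient of variation (CV), and let the most variable essential one set the count. Start with 3% for phenols and color intensity, but 37% for your anthocyanins, which can run from roughly 30% to 50% despite matched oak. That assay subtracts scaled sulfite-resistant color from total color in acid. As pigment polymerizes, the remainder shrinks and modest shifts become proportionally large.

Solve n = (t × CV/15)², using Student's t with n − 1 degrees of freedom, and round up. Three or four barrels cover phenols and color. Anthocyanins need about 26, and your six would give ±39%. Triplicates cannot average away differences between barrels.

Your best first move is therefore an assay pilot. Borrow samples from separate barrels of comparable year-old wine, and test each by bleaching and by HPLC or the pH-differential method. The alternatives may vary by only 3–10%, but support is limited and nobody knows why they differ. If you confirm 10%, five barrels will do. At the end, report the interval you actually achieved.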